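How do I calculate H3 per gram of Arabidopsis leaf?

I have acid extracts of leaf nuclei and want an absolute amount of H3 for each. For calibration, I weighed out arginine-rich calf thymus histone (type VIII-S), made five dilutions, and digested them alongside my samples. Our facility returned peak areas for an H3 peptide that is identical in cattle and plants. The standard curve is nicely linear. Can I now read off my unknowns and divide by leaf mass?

Best answer: You need a different horizontal axis first. What you weighed is a mixture of core histones in which H4 and H2 variants probably outweigh H3 by a wide margin. Diluting a mixture still gives a straight line, so linearity offers no reassurance. If H3 accounts for a fraction f of the powder, treating the whole weight as H3 inflates every leaf result by 1/f. A hypothetical f of 0.2 would make them all five times too high.

The cleanest fix is to rebuild the curve using a known amount of recombinant H3 containing your peptide, digested just like the extracts.

To rescue the existing run, measure f for that particular lot. Profile all its histone families by LC-MS/MS without counting shared peptides twice, then check the H3 content on a quantitative western against pure H3. The blot matters because tryptic profiling can underrepresent this protein. Multiply each calibrator's mass by f, refit, and then divide your unknowns by leaf mass. Don't borrow someone else's f, as composition data are sparse and consistency between lots is unknown.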